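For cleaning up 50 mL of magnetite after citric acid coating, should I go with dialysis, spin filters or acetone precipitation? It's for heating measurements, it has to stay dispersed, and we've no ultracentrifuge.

Go with dialysis. It handles 50 mL easily and never packs the particles together, so it is the least likely to cause aggregation that would alter your heating results.

Bring the suspension to about pH 7 first, because acidic citrate keeps dissolving magnetite. Load it into rinsed 12 to 14 kDa tubing with room to swell, and dialyze against 2 to 5 L of roughly 1 mM trisodium citrate at pH 7, with four changes over two days. Long dialysis against pure water can strip the coating and make the particles settle. Keep the bag well away from the stir bar, and stop when the bath stays colorless and its conductivity matches fresh buffer.

Spin filters (30 to 100 kDa) are better if you need it today or more concentrated. An ordinary benchtop centrifuge at 2,000 to 3,000 g will do. Use four or five washes and never spin them dry.

Acetone suits large batches, but carries the most risk of lasting clumps. If you use it, add one to two volumes, collect with a magnet and redisperse while still wet.

Measure iron after cleanup, since the volume changes and dissolved iron would make your heating per gram look too low. Warm, concentrated citric acid can also leave tiny fragments that barely heat and may survive dialysis. If you coated that way, normalize to the magnetic oxide mass from magnetometry of the final fluid, or report heating per total iron as a lower bound. Save the last bath as your heating blank.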